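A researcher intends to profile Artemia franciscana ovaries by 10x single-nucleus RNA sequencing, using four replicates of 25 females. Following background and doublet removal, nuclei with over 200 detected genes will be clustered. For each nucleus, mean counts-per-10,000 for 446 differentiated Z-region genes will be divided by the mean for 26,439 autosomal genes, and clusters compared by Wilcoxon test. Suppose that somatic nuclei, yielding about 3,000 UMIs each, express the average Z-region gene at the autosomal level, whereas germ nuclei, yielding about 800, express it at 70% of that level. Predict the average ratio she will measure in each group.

Let's start with what this ratio relies on. Comparing average expression between gene sets comes from deeply sequenced bulk samples, where most expressed genes are detected. Our nuclei are sparse, and the germ nuclei are much sparser than the somatic ones, so we should ask whether depth alone could move the answer.

The Z region holds 446 of 26,885 genes, or about 1.7%. In a somatic nucleus with 3,000 UMIs, we expect roughly 50 Z-region counts. In a germ nucleus with 800 UMIs and 70% expression, we expect roughly 9. Most genes will read zero, but she averages over fixed gene lists, zeros included, and takes no logarithm. The counts-per-10,000 factor cancels, leaving Z counts divided by autosomal counts, multiplied by 26,439/446. Shallower sampling reduces both totals in proportion, and the denominator is large enough that bias from taking a ratio is negligible. What we lose is precision, with sampling scatter of roughly 14% per somatic nucleus and 33% per germ nucleus. The 200-gene cutoff should remove few nuclei at either depth and barely depends on their Z counts.

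We should also consider ambient RNA, since ovary homogenates release plenty of cytoplasm and low-count nuclei are more exposed to it. If 10% of germ counts were still background with a somatic ratio, 0.70 would become 0.73. Even reaching 0.85 would require half the counts to be contamination, which is unlikely after background removal.

We therefore predict an average ratio of about 1.0 in somatic nuclei and about 0.70 in germ nuclei. The germ distribution will be wider and will overlap the somatic one, but the difference in depth will neither create nor hide the shift.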